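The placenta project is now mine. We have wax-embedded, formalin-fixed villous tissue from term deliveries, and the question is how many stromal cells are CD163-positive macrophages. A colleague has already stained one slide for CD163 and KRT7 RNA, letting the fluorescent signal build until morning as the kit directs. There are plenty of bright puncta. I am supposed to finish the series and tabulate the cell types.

Before trusting those puncta, I need to know how many appear without probes. The kit uses HCR hairpins at 60 nM each, and a whole night at that level can produce signal unrelated to RNA. Simply repeating the stain might exaggerate macrophage numbers. My first instinct is a shorter incubation, but placenta is autofluorescent and the real puncta would fade too.

Concentration is the other thing I can change. At 6 nM, the stock volume is 6 nM × 500 µL ÷ 3,000 nM, or 1 µL of each hairpin in 500 µL total. I'll heat and cool them separately as usual, then allow the full 12 to 16 hours.

Nobody has given me an effect size, and this advice traces to one lab. Serial sections at 6, 20 and 60 nM, each paired with a no-probe slide, will show how low I can go without losing recognizable macrophages. Omitting hairpins from another section will reveal the tissue's own fluorescence.

After thresholding, CD163 and KRT7 should rarely coincide, and the macrophages should look right and lie inside villous cores.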